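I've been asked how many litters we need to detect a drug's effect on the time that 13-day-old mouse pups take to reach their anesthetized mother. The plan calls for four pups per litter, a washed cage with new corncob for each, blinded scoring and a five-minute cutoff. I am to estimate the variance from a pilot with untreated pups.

Before any arithmetic, I notice that the pilot presents one stimulus with its usual background removed. If a response needs that background, nothing that modifies the response can be detected either. Colon nerve recordings have this problem: blockers of the peptide substance P seem ineffective during brief inflation, probably because hardly any peptide is released for them to block.

Our equivalent of the brief inflation is a floor with no smell of home. If pups don't set off, their latencies will pile up at 300 seconds. The variance would look pleasingly small, my litter count would be meaningless, and a real drug effect could be missed however many we bred.

So the floor comes first. Most pups this age may freeze on completely clean bedding even with their mother in the cage, probably because it's unfamiliar. I'll set aside soiled bedding from each litter's cage, mix 30 cc with 100 cc of clean corncob per trial, and spread it evenly. The recipe is only a working starting point, so I'll confirm that most pilot pups arrive. Then I'll fix that floor for all groups and calculate the litter number from those latencies.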